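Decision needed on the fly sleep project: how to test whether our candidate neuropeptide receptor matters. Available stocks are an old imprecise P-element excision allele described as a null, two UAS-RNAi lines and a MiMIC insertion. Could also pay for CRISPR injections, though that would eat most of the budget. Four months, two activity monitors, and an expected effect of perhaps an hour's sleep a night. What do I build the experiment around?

Build it around the excision allele, backcrossed into your control stock, with RNAi as independent support. Genetic background alone can shift sleep by more than an hour, so matching it matters more than having a new allele. CRISPR would consume most of your time as well as your money.

Start crossing now, and meanwhile sequence the breakpoints and check the transcript, since old nulls sometimes retain function or remove a neighbour. Five generations through heterozygous females, tracked by PCR, take about ten weeks. Making homozygotes then leaves roughly a month for recording. Backcross the MiMIC in parallel if its position and orientation should disrupt the gene. Excision over MiMIC is then your strongest test, because it covers unrelated recessive mutations on either chromosome.

While that proceeds, use the monitors for both RNAi lines with nSyb-GAL4, alongside driver-only and UAS-only controls. Check knockdown by qPCR on heads. Agreement between lines targeting different regions is persuasive, but a negative result won't exclude a role.

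Assuming 32 channels per monitor and a standard deviation of 80 to 100 minutes, you need about 30 to 45 flies per genotype to detect an hour. Aim for 48 over three independent runs, which accommodates four genotypes. Use one sex, aged three to five days, at 25 °C in a 12:12 light cycle. Discard the first day, record three or four more, and mix genotypes across both monitors. Fix night sleep as the primary outcome beforehand, include run in the analysis, and check waking activity so that sluggishness isn't scored as sleep.

If the MiMIC is unsuitable, put the excision over a deficiency instead. I'd pay for CRISPR only if the first fortnight's checks show that neither allele is a credible loss of function.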